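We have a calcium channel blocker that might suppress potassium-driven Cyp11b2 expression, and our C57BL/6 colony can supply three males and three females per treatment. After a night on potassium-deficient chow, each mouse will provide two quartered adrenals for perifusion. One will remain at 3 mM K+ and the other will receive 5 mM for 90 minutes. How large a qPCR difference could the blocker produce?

Each PCR cycle doubles the product, so fold induction is 2^(−ΔΔCt), where ΔΔCt is stimulated minus control reference-normalized Ct. Female fragments roughly double Cyp11b2, giving −1, while male fragments should give about zero. With a female fraction f, the vehicle mean is therefore −f. Complete blockade brings that to zero, so your mixture offers only half a cycle.

Use only females to obtain the full cycle, and confirm induction with vehicle first. Keep the diet, although its necessity is untested. Evidence on males is thin, so pilot them separately if they matter.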